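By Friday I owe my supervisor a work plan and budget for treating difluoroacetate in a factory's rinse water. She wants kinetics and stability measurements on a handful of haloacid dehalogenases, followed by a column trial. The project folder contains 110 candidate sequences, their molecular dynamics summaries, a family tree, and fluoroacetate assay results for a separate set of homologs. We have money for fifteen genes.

Every later expense depends on those fifteen including real defluorinators. The dynamics summaries cannot assure that, since tight halide pockets occur with and without the activity, and RMSF and RMSD are unvalidated predictors. The tree offers no exclusive defluorinating branch. Because specificity is partly set outside the active site, notably by the C-terminus, I will base the purchase on a classifier that sees complete sequences.

First comes the training set of measured positives and confirmed negatives, topped up with assays across clusters if it is sparse. I align it with the candidates by a structure-aware method, preserve the termini, remove unvarying columns, and apply one-hot encoding.

Next I train a 1,000-tree random forest over repeated stratified 80/20 splits, choosing node size, splitting rule, and features per split by cross-validation. I also test on held-out clusters, grouping mutants with parents, against a nearest-homolog baseline. If neither is predictive, I buy a diverse set.

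Otherwise, I buy twelve varied high scorers, preferably above 0.8, and three lower ones to check this lightly validated ranking. Scores of 0.5 or less come last. A model restricted to the last 41 aligned positions is only a second opinion.

For screening, expressing cells get two HEPES washes to remove interfering phosphate, then 24 hours at 37 °C with 1 mM fluoroacetate. Chloroacetate runs alongside to expose inactive protein. I combine 200 µL of supernatant with 40 µL of 400 µM xylenol orange and 250 µM zirconium in 7.8 M HCl, reading against matrix-matched standards within 15 minutes. A480/A540 below 1.2 is negative, while above 1.8 indicates over 100 µM fluoride. Hits go to purification, ion chromatography, and retraining.

Finally, I must budget direct difluoroacetate assays. The scores mainly concern fluoroacetate, and activity on our pollutant may be weak or absent. The column money stays unspent until that result is in.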